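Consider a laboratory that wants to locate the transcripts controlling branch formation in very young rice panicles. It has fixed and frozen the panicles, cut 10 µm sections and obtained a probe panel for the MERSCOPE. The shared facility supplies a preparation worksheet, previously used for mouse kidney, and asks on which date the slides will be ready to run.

The date should come from a fixed schedule. Animal protocols end clearing at transparency, but protease and detergent are not expected to remove plant cell walls. Young wheat inflorescences give good data while still visible, and rice may behave similarly, so waiting could waste usable slides.

Before hybridization, photograph autofluorescence at 10× in the DAPI channel. Photobleach in 70% ethanol for 3–8 hours and photograph again at identical settings, favoring longer bleaching for bright samples. After hybridization and gel embedding, allow one day in clearing buffer with proteinase K at 47 °C. Follow this with one to four days in enzyme-free buffer at 37 °C.

On the imaging day, bleach for 3 more hours if background is still high, then stain with DAPI and PolyT. Accept slides with reduced background and distinct nuclei, since stray fluorescence is what competes with transcript spots.

These timings come from limited experience with wheat, so pilot them on spare rice sections. Look for rare blank barcodes, agreement with bulk RNA-seq and correctly placed markers before committing the remaining panicles.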